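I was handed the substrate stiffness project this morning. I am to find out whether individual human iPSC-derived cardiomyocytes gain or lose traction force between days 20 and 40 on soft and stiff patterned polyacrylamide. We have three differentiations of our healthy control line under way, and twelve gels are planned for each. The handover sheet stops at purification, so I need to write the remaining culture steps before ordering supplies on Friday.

I need cells that last. Going back to glucose would buy size and strength on day 20, but cost me force and survivors later, most of all on stiff gels. So I'll skip glucose recovery and let the purification medium carry them through replating to day 40. That means ordering enough glucose-free RPMI 1640, glutamine, B27 with insulin and sodium DL-lactate (4 mM final) for feeds every second day. Not every lab sees this benefit, so I'll run glucose-fed gels alongside at each stiffness and withhold judgment until day 40.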